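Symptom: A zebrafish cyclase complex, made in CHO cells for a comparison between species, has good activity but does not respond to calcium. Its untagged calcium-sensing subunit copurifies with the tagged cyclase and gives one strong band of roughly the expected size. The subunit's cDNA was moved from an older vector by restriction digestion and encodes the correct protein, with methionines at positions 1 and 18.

Check the subunit's length before reporting a species difference. Leftover vector bases may favor initiation at methionine 18, giving a chain that assembles but cannot regulate. Reclone with only a Kozak element between the cloning site and native start, preserving residue two. Also build a version starting at residue 18. Compare the purified complexes on a high-resolution gel, where intact subunit should run about 1.9 kDa above that control, and repeat the calcium titration with both and with cyclase alone. This mechanism is plausible but unproven, so confirm suspect bands by mass spectrometry.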